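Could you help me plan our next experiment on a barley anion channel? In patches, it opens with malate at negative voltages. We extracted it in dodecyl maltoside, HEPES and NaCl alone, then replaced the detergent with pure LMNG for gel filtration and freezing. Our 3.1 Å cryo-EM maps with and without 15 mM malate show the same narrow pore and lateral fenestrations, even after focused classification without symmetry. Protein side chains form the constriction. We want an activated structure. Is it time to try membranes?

Yes, go on to bilayers and voltage.

Matching maps of a fenestrated channel would make me hesitate if the samples contained cholesteryl hemisuccinate. That additive can wedge its sterol into a fenestration and put its succinate on the malate-binding arginines, apparently trapping plugged states in both samples. One would then repurify without it first. Your extraction used plain dodecyl maltoside and your final detergent was pure LMNG, so there is none to remove. You have also already searched for asymmetric minority states.

I would proceed in this order.

1. Use your patch recordings to choose a malate concentration and voltage that give sustained opening. A brief opening will be difficult to catch on a grid.

2. Reconstitute the protein into liposomes and confirm malate-dependent activity by flux assay or electrical recording. This checks that purification has left it functional.

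3. Image it in a bilayer with and without malate at zero voltage. Nanodiscs will serve for this comparison, although they cannot hold a potential.

4. Polarize sealed liposomes, for example with a potassium gradient and valinomycin. Keep permeant anions low, because open channels can dissipate the potential, and use a voltage-sensitive dye to check that it lasts until freezing. Determine the channel's orientation, since this sets the sign of the voltage it feels.

5. Collect polarized samples with and without malate, alongside unpolarized controls. Give each the same pore-focused classification without symmetry.

6. Compare side chains and pore radii, remembering that even bare chloride needs a radius of about 1.8 Å. Test new contacts by mutagenesis and patch clamp, and simulate any widened class under voltage before calling it conductive.

For now, write that you detected no malate-dependent change in LMNG at zero voltage. The new experiments will test whether the membrane or its potential was the missing ingredient.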